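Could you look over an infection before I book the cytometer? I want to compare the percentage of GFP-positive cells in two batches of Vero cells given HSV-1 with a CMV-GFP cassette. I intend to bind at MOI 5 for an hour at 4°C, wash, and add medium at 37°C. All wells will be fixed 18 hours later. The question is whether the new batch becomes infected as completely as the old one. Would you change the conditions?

Your conditions are fine. What I look for in this kind of design is sampling during the first few hours. Cold-bound HSV-1 switches its reporter on over a span exceeding three hours, so an early harvest counts some infected cells as negative. When someone needs a sharp start from a CMV reporter in Vero cells, I recommend 39°C and MOI 20.

You are fixing once, at 18 hours. Early and late starters will both have turned green long before then, and each counts as one positive cell. Tightening their onset would add nothing, and a higher dose could mask a difference between the batches.

Here is the plan:

1. Seed replicate wells of both batches at matching density, and count a spare well of each to calculate the inoculum.
2. Prepare uninfected wells of each batch for setting the GFP gate.
3. Bind the same virus stock at MOI 5 for an hour at 4°C, wash, and incubate at 37°C.
4. Collect floating and attached cells at 18 hours, fix them, and compare the positive percentages.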